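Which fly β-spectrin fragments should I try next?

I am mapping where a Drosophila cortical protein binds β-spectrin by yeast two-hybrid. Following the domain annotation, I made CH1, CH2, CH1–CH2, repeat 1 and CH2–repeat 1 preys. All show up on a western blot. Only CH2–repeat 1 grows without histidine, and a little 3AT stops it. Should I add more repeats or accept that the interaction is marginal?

First move the start of your positive prey into CH2, just past its first helix. That helix can inhibit binding in β-spectrins, and every CH2 construct you made contains it. Dropping CH1 alone may leave a feeble signal that becomes strong once the helix goes too. Adding repeats would leave it in place.

Find the cut by aligning to mouse βII-spectrin, where the deletion removes residues 169–184 and the useful prey is 185–411. Retain the remainder of CH2, the linker and repeat 1, as binding may span them. Give it exactly the same C terminus as your present prey, which becomes the helix-containing control. For finer mapping, add the equivalent of 231–349.

Run them side by side from 0 to 200 mM 3AT, with low steps at 1, 2, 5 and 10 mM, and read tolerance as a ranking only.

This is an extrapolation from mammalian spectrins, so trust your matched pair. If growth jumps, check for stickiness using bait point mutants and similarly truncated βH-spectrin, then test relevance in flies.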